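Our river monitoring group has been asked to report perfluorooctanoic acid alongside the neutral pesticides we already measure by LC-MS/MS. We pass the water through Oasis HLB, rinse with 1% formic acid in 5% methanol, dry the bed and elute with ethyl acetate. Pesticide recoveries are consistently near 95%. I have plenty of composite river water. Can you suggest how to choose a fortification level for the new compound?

Choose the cartridge before the level. That rinse and eluent can give very poor recovery of some acids on HLB, including this one, and good pesticide results offer no warning. The supporting evidence is limited and comes from urine, so check it in your water.

Split the composite between HLB and a different polymer, such as Bond Elut Plexa. Give each sorbent blanks, three portions fortified before loading and three whose extracts are fortified afterwards. Use labeled perfluorooctanoic acid, since background contamination is common. The ratio of the before and after peak areas, times 100, is your recovery. Fortify with the pesticides too, because Plexa may rescue the acid at the expense of a polar neutral.

If recovery is low, test the flow-through and rinse for breakthrough, then elute again with ammoniated methanol. Acid appearing in that second eluate was stuck on the cartridge, so a different eluent may be enough.

Once extraction is satisfactory, multiply fractional recovery by the matrix factor (fortified extract area / solvent standard area). Use that surviving fraction of signal to pick your level.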